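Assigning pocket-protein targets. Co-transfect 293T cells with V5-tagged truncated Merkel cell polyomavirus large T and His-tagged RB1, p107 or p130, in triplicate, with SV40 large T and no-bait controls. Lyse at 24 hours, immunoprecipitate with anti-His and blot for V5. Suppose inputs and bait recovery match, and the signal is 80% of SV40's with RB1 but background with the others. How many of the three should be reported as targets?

Let's follow large T from the cell to the blot. Matched inputs tell us that it was made and survived into the soluble lysate, and matched bait recovery tells us that all three pocket proteins reached the beads.

Before lysis, it must compete with the SV40 large T and adenoviral E1A already in 293T cells. Could they occupy all the p107 and p130? The baits are overexpressed, and RB1 faces the same competitors yet gives a strong signal. Provided tagged SV40 large T comes down with p107 and p130, as expected, those baits are functional and available.

During washing, a weak complex could dissociate and leave with the supernatant. To lose the Merkel protein entirely while retaining SV40's, however, binding would have to be much less stable, even with overexpression favouring it. Fleeting contact remains possible, but these antigens inactivate pocket proteins by occupying them, so it is a poor basis for claiming a target. At the blot, the same V5 tag is read throughout, so detection cannot favour RB1.

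We should report one target, RB1, and describe p107 and p130 as showing no detectable binding under these conditions.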